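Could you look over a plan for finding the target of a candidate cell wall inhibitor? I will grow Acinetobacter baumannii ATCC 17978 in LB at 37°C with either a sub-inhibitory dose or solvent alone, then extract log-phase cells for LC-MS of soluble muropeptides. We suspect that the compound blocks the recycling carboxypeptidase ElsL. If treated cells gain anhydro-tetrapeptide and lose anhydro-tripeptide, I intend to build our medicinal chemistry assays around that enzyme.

Most people would start with those two peaks and take the shift as evidence of blocked trimming. In this strain, however, losing the periplasmic L,D-transpeptidase LdtAb gives the same shift, probably because the fragments come from a wall without tripeptide stems. You could end up optimizing against the wrong enzyme.

1. Grow elsL and ldtAb deletion strains alongside your treated and solvent cultures. The signatures below describe deletions, and partial inhibition may give weaker ones.

2. Search the same extracts, on the same instrument, for UDP-MurNAc-tetrapeptide. This is the measurement that matters most. It is abundant without ElsL and undetectable in both wild type and the ldtAb mutant. Measure UDP-MurNAc-pentapeptide as your detection control, expecting it to fall without ElsL. If you can see neither precursor, fix the detection before interpreting anything.

3. If the tetrapeptide precursor accumulates, test for a cytoplasmic step. Delete the permease gene ampG and compare that strain with and without compound. Once import is blocked, ElsL loss no longer changes anhydro-tetrapeptide in cells or supernatant, so an ElsL inhibitor should stop changing it too. How the transpeptidase shift behaves without import is unknown, so this cannot be your only test. Then assay purified ElsL with and without the compound.

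4. If anhydro-tetrapeptide rises without the precursor, purify sacculi from treated and control overnight cultures, digest them with muramidase and compare the profiles. LdtAb loss eliminates 3-3 cross-links and tripeptide stems. ElsL loss increases both while lowering total cross-linking.

5. Support the wall profile with fluorescent D-amino acid labeling. Of the two deletions, only ldtAb removes the side-wall signal.

Commit the chemistry to ElsL if the precursor builds up and the purified enzyme is inhibited. If the precursor is absent and the wall loses its 3-3 links and tripeptides, pursue LdtAb.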